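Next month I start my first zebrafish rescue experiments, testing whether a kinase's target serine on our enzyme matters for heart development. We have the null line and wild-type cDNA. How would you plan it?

I'd inject mRNA into one-cell embryos from a heterozygote incross, comparing wild type, a non-phosphorylatable mutant, a catalytically dead version and GFP alone. Use the same small tag on each enzyme, and keep uninjected siblings from every clutch.

Make both serine-to-alanine and serine-to-glutamine now. Alanine can damage an enzyme independently of phosphorylation, which would make a failed rescue misleading. Glutamine is bulkier but stays polar and may preserve activity where alanine doesn't, though you have to test that at each site. Use this month to sequence the constructs and compare their expression and basal activity in cultured cells, subtracting the empty-vector background. Choose the mutant closest to wild type at rest, then ideally test it with kinase activation. If both are impaired, try cysteine or asparagine, or disrupt the kinase's recognition motif. Aspartate or glutamate is a useful extra, although neither reliably mimics phosphate.

Establish wild-type rescue first. Make capped mRNA from a vector such as pCS2+ and try 25, 50, 100 and 200 pg in 1 nl. Compare the variants at the lowest dose that rescues reliably and at half that, since excess enzyme can hide a regulatory defect. Keep single-use aliquots at minus 80°C, and check protein levels by blot.

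Only a quarter of the embryos will be null, so inject about 100 per condition in each of three clutches. Score looping, chamber size, heart rate and edema at 48 and 72 hours, blind, and genotype afterwards. A myl7:GFP background helps, in which case use mCherry as the control. Keep temperature and tricaine exposure consistent, because both affect heart rate.

If wild type rescues and an equally expressed, active mutant doesn't, you have good evidence that the site matters, especially if losing the kinase gives a similar defect. If both rescue, the site may be dispensable, but confirm that at endogenous levels with a knock-in.

Injected mRNA fades over the first couple of days, so for a later phenotype, or if wild type fails, move to Tol2 transgenes. Use myl7 for myocardium or ubb if the relevant tissue is unknown, and allow about three months for founders to mature.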